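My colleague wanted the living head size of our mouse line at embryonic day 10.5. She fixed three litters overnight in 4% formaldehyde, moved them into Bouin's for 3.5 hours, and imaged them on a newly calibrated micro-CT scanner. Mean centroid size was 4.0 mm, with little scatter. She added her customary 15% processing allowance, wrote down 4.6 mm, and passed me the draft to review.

The estimate is probably too low. This treatment can remove roughly a quarter of linear size, exceeding the customary 10–20%, and neither scanner calibration nor low scatter reveals that. She should calculate 4.0/0.735 and report about 5.4 mm alongside both inputs.

Because experience differs between labs, she should verify the divisor by landmarking matched photographs of the same heads before and after processing. Formaldehyde with glutaraldehyde would limit future losses to several percent, although a head that keeps its size may still deform when scanned in air.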